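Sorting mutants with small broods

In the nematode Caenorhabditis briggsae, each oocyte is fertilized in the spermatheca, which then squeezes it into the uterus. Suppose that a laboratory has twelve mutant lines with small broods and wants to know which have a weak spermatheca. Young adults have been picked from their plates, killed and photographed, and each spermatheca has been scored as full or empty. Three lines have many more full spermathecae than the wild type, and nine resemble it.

Most people would keep the three lines and seek another explanation for the nine. However, these animals crawled until they were killed. In C. elegans, worms with normal occupancy can fail most transits once held still, possibly because body wall contractions otherwise help push embryos out. The evidence is limited to one gene and the mechanism is untested, so check directly whether your species behaves likewise.

Advance the three lines, and film the nine before excluding any. Mount live young adults on 5% agarose with 0.05 µm polystyrene beads. Record the first ovulation at one frame per second until exit or for 30 minutes. Begin with five animals per line, extending to ten or more after any abnormality.

Wild-type animals mounted identically should almost always complete transit. If they do not, adjust the mounting first. Count unfinished transits as failures, compare failures by Fisher's exact test, and compare entry, dwell and exit times. Exclude a line only when its count and movies are both normal. Describe one that fails only on the pad as defective under immobilization.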